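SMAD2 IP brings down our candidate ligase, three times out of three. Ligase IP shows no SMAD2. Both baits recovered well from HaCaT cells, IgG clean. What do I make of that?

This is common, and it doesn't cancel your result. The likeliest explanation is stoichiometry: if only a small fraction of the ligase is bound to SMAD2, its IP will contain too little to detect. Alternatively, the ligase antibody may recognise a surface that SMAD2 covers, and so capture only free ligase.

The possibility to exclude is that the SMAD2 antibody captures the ligase directly or through SMAD3, which IgG cannot test. Repeat the SMAD2 IP after SMAD2 knockout or, less decisively, strong knockdown. The ligase should disappear from the IP while remaining in the input. Probe input, IgG and IP lanes for SMAD3 too, since an antibody that is specific on blots can still capture a folded relative. If SMAD3 and ligase both persist in the knockout IP, either SMAD could be the partner, so pull down each separately, tagged and comparably expressed.

For the reverse IP, use an antibody to another region, or tagged ligase expressed at a low level, with three to five times more lysate. SMAD2 runs just above the heavy chain, so use crosslinked antibody or a conformation-specific secondary. To enrich the complex, try 2 ng/ml TGF-beta for an hour, with and without 10 µM MG132 for four hours. A catalytically inactive ligase may also hold on to its substrate better.

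If the knockout or knockdown control passes, you can report the association in one direction, ideally supported by proximity ligation.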